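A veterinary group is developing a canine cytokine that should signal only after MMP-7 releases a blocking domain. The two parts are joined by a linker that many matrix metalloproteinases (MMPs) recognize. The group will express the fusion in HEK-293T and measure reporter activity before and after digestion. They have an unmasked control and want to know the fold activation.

**1. Most people would first add marimastat to ordinary cells. Is that enough?**

Expect only partial protection. HEK-293T expresses MMP-2, -11, -15, -16 and -17 and can activate such a fusion almost fully before digestion. Marimastat leaves some of this activity, which makes fold activation look too small.

**2. What should the group do for complete masking?**

They should use cells lacking all five genes. To make them, electroporate Cas9 with three guides per gene, sort single cells and sequence every locus. Confirm normal production of the unmasked cytokine, and run the reporter assay in knockout cells too, since cutting can also happen there.

**3. How will they know it worked?**

They should normalize signals to expression and calculate leak as (undigested − mock)/(unmasked − mock). Leak should match a control with a length-matched 3C protease linker, which the cells cannot cut, and digestion should restore roughly unmasked activity. This check matters because the evidence is narrow, results differ between labs, and a secreted cytokine may behave differently from a membrane protein.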